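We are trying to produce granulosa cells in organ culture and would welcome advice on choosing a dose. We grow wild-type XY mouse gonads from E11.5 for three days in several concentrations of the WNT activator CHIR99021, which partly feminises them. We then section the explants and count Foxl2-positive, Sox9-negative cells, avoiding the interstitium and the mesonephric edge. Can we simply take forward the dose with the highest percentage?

A Foxl2-positive, Sox9-negative cell in a feminised XY gonad may be a supporting-like cell. When Znrf3 loss raises WNT signalling, this Pax8-expressing population expands, adopts ovarian expression and appears to extend well beyond the rete. Whether your drug does the same is uncertain, but your winning dose could be the one that makes the most supporting-like cells, even with the edge excluded.

Check by staining Pax8 together with Foxl2, Sox9 and Nr5a1. Use mesonephric tubules to show that the antibody works, and negative-control background to set the cutoff. Removing only bright cells would miss the Foxl2-rich ones, whose Pax8 is weakest.

Score both poles, the centre and the border separately. For each explant, calculate 100 × Foxl2-positive cells lacking Sox9 and Pax8 / gonadal somatic cells. Recalculate ignoring Pax8, and see whether the doses change rank.

Treat the ranking as provisional, since this scheme is unvalidated and no known marker cleanly distinguishes these populations. Before quoting a granulosa yield, cluster single-cell transcriptomes from individual explants with strain- and stage-matched XX and XY controls.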